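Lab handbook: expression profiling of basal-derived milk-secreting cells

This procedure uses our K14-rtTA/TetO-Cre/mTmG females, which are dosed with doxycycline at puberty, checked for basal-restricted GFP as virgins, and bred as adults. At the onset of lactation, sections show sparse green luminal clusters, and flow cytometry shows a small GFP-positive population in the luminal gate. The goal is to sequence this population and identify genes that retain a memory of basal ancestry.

The standard design compares green luminal cells with red ones, but it assumes that green means basal-derived. With this driver, pregnancy can bring luminal recombination in the absence of doxycycline. The whole sorted population may therefore be ordinary luminal cells, and its gene list would say nothing about ancestry. Complete these steps before ordering libraries.

1. **Raise a cohort that never receives doxycycline.** Match all transgenes, parity, and collection day. This is the decisive step, because virgin checks come too early to reveal the leak. Negative K14 staining is no substitute, as a moment of Cre activity marks a cell for life.

2. **Quantify both cohorts identically.** For each animal, record clusters per epithelial area, cluster sizes, and the green percentage of luminal cells. The leak is thinly documented and its mechanism is unknown, so there is no rate to borrow.

3. **Subtract the background.** Take the induced mean, I, minus the never-induced mean, U, using variation between animals for uncertainty. For the green percentage, (I − U)/I estimates the share of sorted cells attributable to dosing. If I does not clearly exceed U, stop and record probable leak.

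4. **Inspect the adjacent basal layer.** A cluster with no green basal cell beside it probably recombined within the luminal lineage. In a heavily labeled layer, green neighbors occur by chance.

5. **Verify any excess from the luminal side.** The original dose might have marked a few luminal cells. Label that compartment almost fully with a luminal driver, itself tested without inducer, and look for dilution across pregnancy. Keep duct and alveolar counts separate, and rule out growth of unlabeled luminal cells if the fraction drops.

6. **Sequence only if basal input is supported.** Report the estimated background share with the results, because the sorter cannot distinguish cells marked by leak from true basal descendants.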